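A dose of biotin can free a fluorescent protein from a tether inside a cell, letting biologists time its export. After long starvation, this reporter can lag while other assays show normal traffic, possibly because release itself has slowed. Testing more proteins on the same tether cannot settle the matter.

Microbiologists have a similar difficulty with two inhibitors of the enzyme calcineurin. Both can barely trouble a fungal strain that suffers when the enzyme is deleted, perhaps because too little of either drug stays inside. In both fields, repeating a test through the same weak link builds confidence faster than evidence.

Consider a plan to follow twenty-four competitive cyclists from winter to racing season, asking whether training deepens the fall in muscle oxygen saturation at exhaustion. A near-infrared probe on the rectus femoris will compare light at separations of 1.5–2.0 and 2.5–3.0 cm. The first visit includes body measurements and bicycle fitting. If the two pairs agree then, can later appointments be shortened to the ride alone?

The pairs correspond to the two drugs, and their equivalent of the shared tether is the tissue that light crosses to reach muscle. Working from how light fades with distance largely cancels skin pigment. It does not cancel several millimetres of fat, which loses less oxygen during exercise and probably mutes both readings. A rider whose thigh grows leaner by summer could therefore seem to have changed his muscle. There is no muscle-only reference here to serve as the gene deletion does, and the evidence for the effect is limited and correlational.

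Agreement in winter thus gives no assurance that fat is negligible, however lean the riders. Keep time at every appointment to measure its thickness at the probe site. Compare total hemoglobin between pairs, because an excess at the deeper-reaching pair suggests layering. At each visit, relate the riders' falls from light pedaling to their fat thickness, separately for each pair. If thicker fat goes with smaller falls, describe them as probably attenuated, and include each visit's thickness when estimating the training effect.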